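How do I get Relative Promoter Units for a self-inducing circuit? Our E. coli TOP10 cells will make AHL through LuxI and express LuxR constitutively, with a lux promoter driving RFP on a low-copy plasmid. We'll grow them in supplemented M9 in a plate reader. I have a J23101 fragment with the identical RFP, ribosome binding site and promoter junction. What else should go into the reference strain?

Most people would first ask whether the two reporters are translated equally, but your identical binding site and junction take care of that.

Think instead about whether your circuit's active ingredients can reach the standard. A calibrator is only useful while it stays put, and if the system pushes it around, that movement appears in your answer as biology. Leaf imaging has a nice example. DTT is supposed to drive a peroxide sensor to its lowest reading, but in some plants it raises the reading, probably via stress-induced peroxide, creating false differences between genotypes.

Your calibrator is J23101. Copy the whole circuit around it and it will sit in accumulating AHL with LuxR present. Any resulting decline would make your switch look stronger, perhaps increasingly so as the culture grows.

That combination can in fact repress J23101, detectably from about 10 nM AHL, while growth looks normal. So your reference must never have both. If it keeps LuxI, leave out LuxR, retain the same backbone, and measure the LuxR cassette's burden separately in cells without AHL. Divide your circuit's (dF/dt)/OD during exponential growth by this reference's value. Build the fully matched strain only as a diagnostic for repression.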